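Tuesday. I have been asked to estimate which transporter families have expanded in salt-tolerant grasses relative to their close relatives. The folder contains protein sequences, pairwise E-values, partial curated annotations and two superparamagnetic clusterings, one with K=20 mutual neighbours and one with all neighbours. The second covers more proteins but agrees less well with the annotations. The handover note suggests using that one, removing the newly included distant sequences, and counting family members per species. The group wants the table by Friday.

My counts depend on family boundaries, and removing newcomers may not repair those. Raising K gave the old clusters extra edges too. Most added errors could be among previously clustered proteins, so I might discard good divergent members and keep blurred families that look like expansions.

That pattern has only thin evidence behind it, so I will first split our proteins into shared, gained and lost. The error change equals the change among shared, plus errors among gained, minus former errors among lost.

If the shared set has suffered, I need to protect assignments as I extend coverage:

1. I will keep pairs with E ≤ 0.1 and convert them to distances, −1/log10(E).
2. I will start at K=2 with 20 spin states, warming from near zero to complete melting. Each 0.01 step gets 200 iterations and inherits the last configuration. Neighbours correlated above 0.5 get linked. A finer scan should change little.
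3. Wherever a cluster melts without yielding at least two subclusters of three or more, I will take it as a leaf.
4. I will lock its membership and carry forward only the protein with the lowest summed distance to the rest. This is what stops later edges from undoing it.
5. I will repeat with these representatives and all unassigned proteins at 6, 20, 64 and all neighbours, scoring representatives where they were first placed.

For validation, clusters with four or more annotated proteins take the label that at least half share. From true positives, false positives and false negatives, I get error as (FP+FN)/(TP+FN). I will compare error and coverage with fixed-K runs each round, give sensitivity both counting and ignoring unclustered proteins, and stop once additions are too unreliable for counting.

On whole genomes I may gain coverage without better accuracy, and early mistakes stay locked in. I should inspect the apparently expanded families before sending the table.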